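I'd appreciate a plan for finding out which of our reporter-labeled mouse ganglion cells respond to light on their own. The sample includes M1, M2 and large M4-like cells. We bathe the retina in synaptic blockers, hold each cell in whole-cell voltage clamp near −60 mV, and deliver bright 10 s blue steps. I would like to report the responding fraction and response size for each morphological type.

You are recording in voltage clamp, so a melanopsin current does not have to trigger a spike to be seen. That makes ordinary blockade the right test.

Undercounting arises in extracellular recordings, where weakly photosensitive cells probably stay below spike threshold once their synaptic drive is removed. There, one would first compare cone-matched, rod-saturating spectra without drugs and accept cells passing either test. That approach has had mixed results across labs and needs checking in knockouts, but your electrode already measures the subthreshold current.

Proceed as you intended. Dark-adapt the tissue and minimize excitation light while targeting. Verify that the blockers abolish fast synaptic currents, then repeat the step with enough darkness between trials for recovery. Average the sweeps, subtract the baseline, and score a slow inward current against a noise criterion chosen beforehand. Monitor series resistance and holding current so that drift is not mistaken for a response.

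Report the fraction and amplitude for each type, along with your detection limit. Sweeps without light will show how often noise alone passes.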